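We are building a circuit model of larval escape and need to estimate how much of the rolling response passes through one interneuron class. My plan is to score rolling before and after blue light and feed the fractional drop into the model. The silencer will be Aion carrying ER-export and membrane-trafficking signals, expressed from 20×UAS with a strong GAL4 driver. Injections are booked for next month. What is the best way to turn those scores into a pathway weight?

Your construct pairs enhanced trafficking with a very strong vector. Efficient surface delivery lowers the expression needed, and excess can weaken rolling before illumination. Your fractional drop would then miss whatever function was already lost.

Inject a 5×UAS version at attP2 instead. Compare dark-reared, retinal-fed larvae with parental and no-retinal controls, since evidence beyond one circuit is lacking. Increase expression only if that baseline is normal and inhibition is inadequate. Then calculate 1 − (rolling after light ÷ rolling before), treating it as a rough weight because silencing is incomplete.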